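Skimming, I'd have said that ethanol-preserved milk can't be cleared of host DNA before sequencing, since the damaged bacteria would lose their DNA to the same digestion. Yet enough can survive for sensitive detection, and nobody knows why.

I'd also have written off fluorescent proteins in fixed, wax-embedded tissue. Strongly expressed ones can still glow, probably because a fraction is plenty. Both times I confused wrecking the specimen with erasing what gets measured.

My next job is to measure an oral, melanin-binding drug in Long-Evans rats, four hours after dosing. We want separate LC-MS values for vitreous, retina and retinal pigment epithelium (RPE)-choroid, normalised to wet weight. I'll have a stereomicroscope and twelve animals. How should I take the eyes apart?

Fixing would firm these fragile layers, and I catch myself dismissing it on an assumed loss, which is how usable signal gets underestimated. Formalin is my ethanol or wax, and the drug is what supposedly disappears. But fresh dissection leaves drug-rich pigment on the retina, so my caution would inflate the result.

Brief fixation separates the layers more cleanly and, for unknown reasons, costs little drug in pigmented eyes, though albino cornea and posterior tissue can read as low as half their fresh values. I'll draw the fluids before enucleating, fix each eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, and lift off the retina. The evidence is thin, so first I'll compare fixed and fresh fellow eyes, keeping retina, RPE-choroid and sclera together in both.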